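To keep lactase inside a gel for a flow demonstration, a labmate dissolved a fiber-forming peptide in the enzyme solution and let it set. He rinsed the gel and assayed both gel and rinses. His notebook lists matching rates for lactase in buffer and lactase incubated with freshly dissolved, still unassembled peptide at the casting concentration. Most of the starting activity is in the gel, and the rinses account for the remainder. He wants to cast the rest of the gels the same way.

His procedure is reasonable, and he can go ahead. Forming a scaffold around an enzyme causes trouble when the free peptide molecules are inhibitory, as some cationic dipeptide conjugates are toward RubisCO. In that situation, one builds the structures separately and clears away the monomer before loading. His notebook, however, shows that unassembled peptide at the working concentration leaves lactase activity unchanged. The activity balance agrees, since whatever is missing from the gel turns up in the rinses. Separate assembly and ultracentrifugation would add days of work and give up the entrapment he wants.

He should report recovery as the total activity of the rinsed gel divided by that of an equal starting amount of free lactase, kept for the same time at the same temperature. Activity in the rinses can be read as ordinary incomplete capture or leakage. Before the demonstration, he should run buffer through one gel at the intended flow rate and assay the outflow, to confirm that enough lactase stays in place for the whole session.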